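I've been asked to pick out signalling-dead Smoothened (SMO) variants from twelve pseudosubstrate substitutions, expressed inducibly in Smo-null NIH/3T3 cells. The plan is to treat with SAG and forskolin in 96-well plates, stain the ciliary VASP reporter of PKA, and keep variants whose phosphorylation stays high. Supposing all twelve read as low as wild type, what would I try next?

I'd be selecting on a stand-in for the function I want. Passing an intermediate test doesn't establish that the final output works, so such a screen can miss real failures. Here I might call twelve variants functional and throw away the ones I need.

W622A/R632A/R633A shows the danger: it can suppress ciliary phospho-VASP yet not activate transcription. There's no accepted explanation, and results across labs are mixed, so I must test my own variants.

Before making more, I'll measure Gli1 mRNA in all twelve after 24 hours of 100 nM SAG, beside null and wild type. I'll also repeat the stain at matched ciliary SMO levels with A635S, the substrate-like mutant, which should suppress less and show that I can detect impairment. Any variant that fails to induce Gli1 stays on my list, however low its reporter signal.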